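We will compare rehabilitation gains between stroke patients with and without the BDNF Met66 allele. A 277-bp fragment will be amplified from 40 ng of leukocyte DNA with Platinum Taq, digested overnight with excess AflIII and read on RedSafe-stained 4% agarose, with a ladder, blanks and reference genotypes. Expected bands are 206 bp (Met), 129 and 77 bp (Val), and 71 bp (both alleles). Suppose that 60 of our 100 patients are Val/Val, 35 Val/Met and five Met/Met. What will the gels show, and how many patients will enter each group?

The fragment sizes provide a first check. AflIII recognises ACRYGT, a site present at the Val codon and destroyed by the Met substitution. A second, constant site releases 71 bp from either allele. Met therefore gives 206 + 71 bp and Val gives 129 + 77 + 71 bp, each totalling 277 bp.

Variable digestion could matter because residual 206-bp product would make a Val/Val patient look heterozygous. However, excess enzyme overnight should digest this small amplicon essentially completely. A poor digest would generally also leave 277-bp or 148-bp material, exposing the failure within that lane, while reference genotypes check each run. Amplification from 40 ng of leukocyte DNA, roughly 12,000 copies of the locus, leaves little scope for random allele dropout.

Reading the bands is another possible source of error, since 77 and 71 bp may merge and stain faintly. Neither is needed for the call, which depends on the 206-bp and 129-bp bands, easily separated on 4% agarose. Heterozygotes may show a disproportionately bright 206-bp band, partly because Val/Met heteroduplexes resist cutting, but that cannot change their carrier status.

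The gels should show 60 Val/Val lanes with bands at 129, 77 and 71 bp, 35 Val/Met lanes with bands at 206, 129, 77 and 71 bp, and five Met/Met lanes with bands at 206 and 71 bp. The 77/71 pair may appear as one band, and blanks should contain no product. The comparison will include 40 Met carriers and 60 non-carriers.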